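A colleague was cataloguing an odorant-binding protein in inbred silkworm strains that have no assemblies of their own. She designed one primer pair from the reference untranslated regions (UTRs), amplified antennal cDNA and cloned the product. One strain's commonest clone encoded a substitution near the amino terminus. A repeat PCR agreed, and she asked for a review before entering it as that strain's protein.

The entry is premature, because both reactions used the same forward primer. An inbred strain can have two first exons that splice onto the same downstream exons. When their 5′ UTRs differ, one transcript may amplify so much better that it supplies most clones while being a minority of the RNA. Repeating the reaction repeats that advantage.

The essential change is to give every strain, including the unremarkable ones, at least two non-overlapping forward primers. She should place one close to the start codon and another farther upstream in the UTR, and run each separately against her reverse primer. She should clone all product sizes, read about a dozen clones per reaction, and keep separate counts, grouping by UTR and coding sequence together.

A single entry is justified when both primers support it and nothing else recurs except splice variants. Otherwise, she should sequence the genomic locus and its upstream region, assign each transcript to a copy or allele, and list all confirmed proteins. How often this problem occurs is unknown, so her own second primer is the practical check.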